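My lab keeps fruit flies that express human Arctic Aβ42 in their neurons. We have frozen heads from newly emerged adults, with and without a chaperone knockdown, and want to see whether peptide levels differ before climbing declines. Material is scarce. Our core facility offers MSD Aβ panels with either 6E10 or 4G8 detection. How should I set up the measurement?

Split one pooled head extract between both panels and dilute it serially, matching the standards' buffer to the samples. Use whichever quantifies Aβ42 furthest down the series with acceptable linearity and spike recovery.

It is tempting to exclude 4G8 because Arctic changes its binding site, but background and accessibility also govern sensitivity. Limited evidence actually favors that panel in young Arctic knock-in mouse brain, although flies could differ.

Report knockdown relative to control, which should cancel any constant under-reading. To state picograms per head, calibrate with synthetic Arctic Aβ42.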